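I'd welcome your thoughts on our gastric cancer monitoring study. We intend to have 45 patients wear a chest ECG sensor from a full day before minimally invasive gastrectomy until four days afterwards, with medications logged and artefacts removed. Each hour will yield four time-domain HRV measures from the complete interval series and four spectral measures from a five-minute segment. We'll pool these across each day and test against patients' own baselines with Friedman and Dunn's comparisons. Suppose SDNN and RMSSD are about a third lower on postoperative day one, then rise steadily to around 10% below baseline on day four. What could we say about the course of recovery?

RMSSD mainly reflects vagal modulation of the heart, while SDNN captures overall variability, so a fall of a third in both fits the autonomic response to surgery. Using each patient's own baseline removes the large differences between individuals, and Friedman with Dunn's comparisons suits those repeated measurements.

HRV also rises during sleep and falls during waking, which raises the question of whether daily pooling could distort the trend. That would matter if the periods covered different clock hours, such as an afternoon baseline against whole postoperative days. Here the baseline and the later days each span a full cycle, so day and night contribute alike throughout. Any loss of the night-time rise after surgery is part of the disturbance you are measuring. Pooling gives up hourly detail, but you don't need that to describe recovery over days.

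With 45 patients, the day-one fall should be readily detectable. Whether the remaining 10% deficit reaches significance depends on its consistency across patients, and a non-significant result would not establish a return to baseline.

You could say that cardiac autonomic modulation is markedly depressed on the first day after gastrectomy and its accompanying care, then recovers progressively. By day four, roughly two-thirds of the initial loss has been regained, leaving patients close to, though still slightly below, their preoperative level.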